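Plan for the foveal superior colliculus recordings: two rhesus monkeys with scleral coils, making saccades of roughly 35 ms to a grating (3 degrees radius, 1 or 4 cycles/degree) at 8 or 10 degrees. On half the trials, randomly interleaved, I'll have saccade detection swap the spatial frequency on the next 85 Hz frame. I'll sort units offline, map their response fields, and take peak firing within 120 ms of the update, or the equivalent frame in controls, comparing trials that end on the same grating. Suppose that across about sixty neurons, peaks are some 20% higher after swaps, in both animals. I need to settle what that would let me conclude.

Let's follow the grating from screen to spike count. It starts in the periphery, with its near edge 5 or 7 degrees away, outside response fields that our maps confirm are foveal. Detection takes roughly 10–15 ms of the saccade, and the next frame adds up to 12 ms, plus a few for scanout. The new grating should therefore normally arrive before landing.

Could the neurons glimpse the old one and simply respond to a local flicker? Its edge may reach their fields in flight, but its last appearance generally comes while the eye is moving at hundreds of degrees per second, making exposure brief and, unless the stripes parallel the movement, heavily smeared. A clear view would require a late update. We can confirm the margin from photodiode and coil timing and drop late trials.

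Next the image lands on the retina. Could the swap alter the saccade and hence the input? Visual signals need roughly 50 ms or more to influence the eye, and only about 20 ms or less remains, so this saccade is effectively committed. Small landing errors also leave foveal fields within a grating 6 degrees wide. Later drift or microsaccades could change, but their retinal consequences need another 40–50 ms to reach the colliculus. That puts them at the very end of our window, too late to plausibly raise the initial peak by 20%.

Finally, spikes become a peak rate. The final grating, time reference and sorted units are shared across interleaved conditions, so this step does not favour swaps.

We could conclude that foveal collicular responses after a saccade are sensitive to whether the target changed from its peripheral preview, firing about 20% more when it did. That is consistent with a prediction carried across the saccade, although showing that it requires the saccade command would take a comparison with similar image motion during fixation.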